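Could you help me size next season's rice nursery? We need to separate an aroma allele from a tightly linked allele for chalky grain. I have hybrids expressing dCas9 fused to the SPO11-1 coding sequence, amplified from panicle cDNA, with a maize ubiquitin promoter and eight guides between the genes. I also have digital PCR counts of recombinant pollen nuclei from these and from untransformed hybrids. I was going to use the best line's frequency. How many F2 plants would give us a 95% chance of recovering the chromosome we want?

That frequency could leave your nursery much too small. It includes false recombinants, and your fusion may be inactive. In rice, the cDNA version can fail to rescue spo11-1 sterility, so budget for no stimulation from these lines.

1. Rebuild the fusion using genomic SPO11-1 with its introns.

2. Transform callus from seeds of a spo11-1 heterozygote. Find the homozygous mutant regenerants and require restored fertility compared with dCas9-only plants. Check that the protein is intact in anthers, as free SPO11-1 might also rescue.

3. Generate plenty of hybrid events, because good ones are rare. Measure full-length protein, each guide individually and target binding by ChIP-qPCR.

4. Repeat the pollen assay with the candidate, the untransformed hybrid and a mixture of both parents' pollen in one run. Drop probes that separate alleles poorly. Load 1,000–2,000 nuclei per 26,000-partition well, expecting to genotype about a fifth. The mixture may show a few false recombinants per thousand, similar to the real signal.

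5. Calculate recombinants per genotyped nucleus for the candidate (t), control (c) and mixture (b). Report t/c and (t − b)/(c − b), carrying through uncertainty from all three counts.

6. Size the nursery from r = t − b, counting both recombinant classes. Only half the recombinants are the type you want, but each plant samples two meioses, so N = ln(0.05)/[2 ln(1 − r/2)], or about 3/r. This assumes that the markers match the interval you need to break. If half your calls are false, you need twice the plants.

7. Retest progeny still heterozygous across the region, including siblings with the fusion but no guides, and verify the baseline in F2 plants.

Even a working fusion may do nothing, and other groups' outcomes are mixed. Until your increase repeats, sow for r = c − b, preferably at its lower confidence limit. If that limit reaches zero, type more nuclei first.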